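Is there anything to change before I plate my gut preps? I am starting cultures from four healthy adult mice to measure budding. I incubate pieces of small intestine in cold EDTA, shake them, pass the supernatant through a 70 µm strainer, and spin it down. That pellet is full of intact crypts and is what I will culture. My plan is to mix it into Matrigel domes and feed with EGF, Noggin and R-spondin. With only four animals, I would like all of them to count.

Your plan is right, so go ahead with domes.

Direct embedding does cause trouble with a different fraction of the adult mouse small intestine. When the wall left after crypt removal is digested with collagenase/dispase to obtain fetal-like spheroids, most animals give nothing if the cells are mixed straight into gel. Those cells should be laid on set Matrigel in liquid medium, given an hour to attach, and then covered.

Your pellet consists of crypts released by EDTA. They carry active stem cells and readily form organoids while suspended in gel, so an attachment stage would only add handling.

Keep the pellet cold, resuspend it in Matrigel, dispense the domes, and let them set at 37°C before adding your medium. Refresh it every two to three days, and keep R-spondin in throughout, because crypt-derived organoids depend on it. The crypts should seal within about a day and bud over the following days. Use a similar crypt density and the same scoring day for all four mice so that the budding counts are comparable.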